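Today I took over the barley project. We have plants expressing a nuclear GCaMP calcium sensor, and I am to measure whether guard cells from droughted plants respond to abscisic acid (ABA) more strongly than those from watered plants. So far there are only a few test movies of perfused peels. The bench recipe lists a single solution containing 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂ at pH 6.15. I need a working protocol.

These movies arise because the sensor brightens whenever nuclear calcium rises, whatever caused the rise. In Arabidopsis guard cells, the 20 µM CaCl₂ in this recipe is a sufficient cause, even with 50 mM KCl present. ABA signals are irregular too, so I could not reliably subtract that background later. It would add peaks, raise the baseline and shrink normalized amplitudes, possibly hiding a drought effect. I therefore want calcium present for opening and omitted for recording.

The evidence rests on one nuclear sensor in another species, so my protocol starts with a check.

1. I will image barley peels with and without CaCl₂ for the entire recording time, switching only to vehicle. If traces without calcium are not flat, I will look for residual calcium and drifting focus. I will also confirm that watered plants still respond to ABA without it.
2. For each experiment, I will open stomata under light for three hours in the complete solution.
3. I will mount the peel, perfuse with the recipe lacking CaCl₂, and image every ten seconds for five minutes. I will use no chelator and keep the wait short and equal between groups, because extended deprivation might blunt responses.
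4. I will apply 20 µM ABA for 45 minutes, still without calcium, since bringing it back would introduce a second stimulus.
5. I will finish with five minutes of 100 mM CaCl₂ to distinguish quiet nuclei from failed sensors.
6. I will compute y = (F − F₀)/F₀, with F₀ averaged over the 30 baseline frames. A rise and fall of at least 0.5 will count as a peak, provided that suits this sensor's noise.
7. I will total (y₁ + y₂)(t₂ − t₁)/2 across successive ABA frames, then compare areas and peak counts between droughted and watered plants.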